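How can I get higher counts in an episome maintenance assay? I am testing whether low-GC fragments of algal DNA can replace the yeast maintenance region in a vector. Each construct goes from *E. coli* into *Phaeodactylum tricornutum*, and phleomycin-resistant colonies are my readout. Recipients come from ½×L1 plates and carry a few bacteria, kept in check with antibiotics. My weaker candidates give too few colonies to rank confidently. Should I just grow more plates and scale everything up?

Scaling up from plain ½×L1 is the usual response, but it gives you more of the same relatively poor recipients. People leave organic nutrients out because diatoms photosynthesise and bacteria might flourish. Yet with a low bacterial load, growth on 5% LB gives about twice the harvest and about twice the exconjugants for a fixed number of diatoms. Change that first, for every construct.

1. Sterilise 10 g agar in 450 mL water by autoclaving. Once it reaches 50°C, add 500 mL sterile L1 and 50 mL LB. Pour both growth and mating plates from this.
2. Grow the recipients on it for four days at 18°C with illumination. Confirm by microscopy that bacteria have not taken over, and suspend the diatoms at 5 × 10⁸ cells/mL. Use one pool for all constructs.
3. Take 50 mL of each donor to OD600 0.8–1.0, pellet it and resuspend in 600 µL SOC.
4. Combine 200 µL donor with 200 µL diatoms, spread, and hold at 30°C in the dark for 90 minutes.
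5. Return the plates to growth conditions for two days. Keep this interval identical throughout, because division during recovery can produce sibling colonies.
6. Transfer the cells to ½×L1 agar with 20 µg/mL phleomycin and count after 7–10 days.
7. Passage representative colonies, test for surviving donors on LB at 37°C, and confirm episomes by transforming extracted DNA into *E. coli*.

Run a no-donor control, a positive control with CEN6 and ARSH4 adjacent, and a vector without a maintenance region. The last should fall at least a hundredfold below the positive.

The LB effect has only modest support, from one strain, so check it with your positive control using equal cell numbers from both media. If your stock ever becomes heavily contaminated, bring the bacteria down and repeat that check.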